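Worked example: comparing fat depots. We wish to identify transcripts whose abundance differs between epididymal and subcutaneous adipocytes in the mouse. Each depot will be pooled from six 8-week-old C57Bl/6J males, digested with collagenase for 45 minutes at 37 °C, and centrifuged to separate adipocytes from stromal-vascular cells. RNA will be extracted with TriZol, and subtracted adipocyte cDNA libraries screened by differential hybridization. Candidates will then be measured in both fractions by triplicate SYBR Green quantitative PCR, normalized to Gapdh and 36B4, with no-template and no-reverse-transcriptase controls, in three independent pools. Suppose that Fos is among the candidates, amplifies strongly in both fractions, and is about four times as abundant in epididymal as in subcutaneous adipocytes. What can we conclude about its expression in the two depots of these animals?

Your cells remain alive throughout 45 minutes of warm collagenase digestion, and that matters for Fos. It is an immediate-early gene, normally scarce in resting tissue, whose mRNA can rise tens of times or more within 30 to 45 minutes of injury or dissociation. You are harvesting near that peak, and strong amplification in both fractions is what such induction would produce.

Identical handling does not cancel this out. The depots differ in matrix, cell size and ease of digestion, so their responses could readily differ fourfold. Independent pools would reproduce the artifact, while Gapdh, 36B4 and the PCR controls cannot tell you when the RNA was made.

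You can conclude that Fos is about four times as abundant in the isolated epididymal adipocytes, but not that it differs between depots, or is strongly expressed in either, in the living mice. Most of the signal was probably induced during isolation. Snap-freeze part of each depot immediately and compare it with matched pieces digested for 15, 30 and 45 minutes. I would expect low Fos in the frozen tissue and a steep rise with digestion. If a depot difference exists in the frozen samples, use in situ hybridization on promptly fixed tissue to see whether it belongs to adipocytes.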